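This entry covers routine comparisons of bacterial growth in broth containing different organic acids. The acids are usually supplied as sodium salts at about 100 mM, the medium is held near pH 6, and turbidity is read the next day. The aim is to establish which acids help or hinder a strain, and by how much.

1. Test every acid and an acid-free control at 0, 10 and 50 mM buffer, plus any higher level you intend to use. This step matters most, because buffer tolerated alone can amplify or reverse an acid's effect. Evidence is limited, so assume no level is safe, for either phosphate or MES.

2. Include three independent cultures and uninoculated blanks to measure variation and background.

3. Adjust pH in the finished media, and recheck before inoculation and after growth, because drift can imitate an interaction.

4. Make separate sodium chloride controls matching each acid's ionic strength, I = ½Σcz², where c is each ion's molarity and z its charge. Equalizing sodium everywhere leaves ionic strength unequal and may add inhibition.

5. Express blank-corrected turbidity relative to acid-free growth at the same buffer level, which accounts for the buffer's own effect. Fit turbidity against acid, buffer and their interaction to test any trend.

6. Adopt the weakest buffer holding pH within 0.2–0.3 units. If adjacent levels give different acid effects, report them individually with final pH, since an average would conceal the dependence.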